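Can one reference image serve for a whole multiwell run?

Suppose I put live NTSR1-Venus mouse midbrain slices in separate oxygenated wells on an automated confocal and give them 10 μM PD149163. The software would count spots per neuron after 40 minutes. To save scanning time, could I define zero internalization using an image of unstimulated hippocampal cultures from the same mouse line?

No, scan every well before dosing. Those cultures look diffuse, whereas acute midbrain slices already contain puncta, which your software would attribute to the drug. Calculate final minus initial count for each slice, including untreated wells.

Start by holding slices in 1 μM SR48692, an antagonist, and remove it when scanning begins. It leaves existing spots, and 10 μM PD149163 still clearly adds more. Whether it beats plain recovery is unsettled, so split each animal's slices between both. Retain it if responses are consistently larger, or baselines lower with equally fast, strong responses. If not, omit it.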